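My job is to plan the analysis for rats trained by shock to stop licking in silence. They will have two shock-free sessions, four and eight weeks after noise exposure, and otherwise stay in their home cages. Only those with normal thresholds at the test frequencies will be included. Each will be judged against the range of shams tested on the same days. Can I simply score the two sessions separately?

Deafness would be my first worry, but the threshold screen covers it. I also notice a learned restraint being tested without its penalty, which lets it fade. Over weeks of daily testing against an old baseline, that would make shams positive, and I would need to keep the mild, capped training shocks.

That failure depends on a stale reference, or on enough unpunished practice to erase the group difference. I have contemporary shams and just two widely spaced sessions, conditions under which shock-free testing remains usable.

I will go ahead without shock and score each session separately. I will calculate licks per silent trial for each preceding band, and call a rat positive when it exceeds that day's sham range.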